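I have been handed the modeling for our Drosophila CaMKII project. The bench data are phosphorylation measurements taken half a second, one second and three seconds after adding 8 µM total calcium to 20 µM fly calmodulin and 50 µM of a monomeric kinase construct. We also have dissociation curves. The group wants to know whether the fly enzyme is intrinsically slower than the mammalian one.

My instinct is to compute four-calcium calmodulin at equilibrium and feed it to the kinase. But that could overshoot by two orders of magnitude, and I would blame the shortfall on the fly enzyme. I have 80 µM of sites sharing 8 µM calcium, with an N-lobe that empties quickly and a C-lobe that fills slowly. Would excluding partly loaded calmodulin from the kinase compensate? It would lower output only severalfold.

So I need mass-action equations for nine occupancy states, zero to two ions per lobe, each free or kinase-bound, with calcium conserved. I'll make the affinities around each binding cycle thermodynamically consistent and fit rates to our dissociation curves. Paired, calmodulin-bound subunits get a starting phosphorylation rate of 1 per second when full, and 0.05 to 0.1 with one lobe loaded.

I'll plot every state and confirm that four-calcium species total at most 2 µM. Then I'll vary pairing affinity, which could mimic slow catalysis. The hundredfold figure comes only from models, so I'll run both versions with fly constants before claiming any species difference.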